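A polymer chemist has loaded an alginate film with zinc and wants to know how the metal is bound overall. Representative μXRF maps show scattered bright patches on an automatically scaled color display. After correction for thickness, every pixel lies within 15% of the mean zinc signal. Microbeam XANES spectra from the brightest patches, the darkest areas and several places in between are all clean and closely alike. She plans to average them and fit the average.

Each fluorescence spectrum arises from the zinc atoms in the illuminated volume, and its strength grows with their number. If pixel i contains an amount m_i and has the normalized spectrum S_i, the whole film has the spectrum

S_film = Σ(m_i × S_i) / Σm_i.

Now divide the pixels into those within the sampled concentration range, holding a share w of the zinc, and all the others. The sum becomes

S_film = w × S_sampled + (1 − w) × S_other.

The last term matters in specimens with large regions too dilute to give a spectrum. There, even the apparent background points may be enriched, so their likeness to hotspots leaves S_other unknown, and bulk XANES is needed.

This film has no such regions. Its pixels all fall within 15% of the mean, and clean spectra cover that narrow range from end to end. Thus w is essentially one, and S_film equals S_sampled. Because the spectra agree, their weighting hardly matters either. She should calibrate, normalize and average them as planned, then fit the average to standards and report it for the film.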